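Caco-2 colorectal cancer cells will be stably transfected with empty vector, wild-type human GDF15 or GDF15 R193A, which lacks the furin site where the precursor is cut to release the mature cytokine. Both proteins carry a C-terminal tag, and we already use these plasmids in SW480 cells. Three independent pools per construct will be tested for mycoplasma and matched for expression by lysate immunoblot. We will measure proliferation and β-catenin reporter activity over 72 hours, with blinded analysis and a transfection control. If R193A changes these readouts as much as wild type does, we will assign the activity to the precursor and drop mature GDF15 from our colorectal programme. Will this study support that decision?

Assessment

The decision rests on R193A producing essentially no mature GDF15 in Caco-2 cells, so we should ask whether anything in the study establishes that.

Changing one arginine disrupts the usual furin recognition motif, but neighbouring basic residues remain in an exposed linker. Related convertases and other proteases, including extracellular ones, may still cut there or nearby, releasing a nearly identical cytokine. Which enzymes are available depends on the cell, so experience in SW480 does not settle the matter for Caco-2, an intestinal line rich in proteases. Even partial cleavage could be enough. If overexpression supplied ten times the cytokine needed for a maximal response, a mutant processed only a tenth as well would still match wild type.

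Would the lysate immunoblot warn us? Probably not, because mature GDF15 is secreted. Lysates mainly show precursor in transit, and they could look identical while both cultures accumulated mature protein in the medium over 72 hours. We would then credit the precursor with the work of the very molecule we were about to abandon.

The other concerns are less serious. Integration effects should largely average out across three independent pools, while blinding and the transfection control protect the readouts. Endogenous GDF15 is also present in the empty-vector cells, so it is part of the baseline, and both constructs must clearly differ from that baseline for their similarity to mean anything.

As it stands, the study would not support dropping mature GDF15. We cannot say that the mutant will be cleaved, but the risk is credible and these measurements would very likely miss it. We should add a reducing immunoblot of concentrated 72-hour conditioned medium from all three groups, using an antibody to the mature domain and a wild-type dilution series to establish sensitivity. Only if R193A keeps its effect while mature protein stays at empty-vector levels should we assign this activity to the precursor.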